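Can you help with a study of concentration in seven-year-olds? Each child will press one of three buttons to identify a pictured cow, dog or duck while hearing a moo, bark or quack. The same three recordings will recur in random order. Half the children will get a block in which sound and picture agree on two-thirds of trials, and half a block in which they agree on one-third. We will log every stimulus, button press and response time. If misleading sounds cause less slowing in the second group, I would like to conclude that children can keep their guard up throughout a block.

Score every trial by what happened when its sound last played, however long ago. Before excluding anything, set `match` to +0.5 if that earlier trial required the current button, and −0.5 otherwise. Drop first hearings and trials with an error on the current trial, preceding trial or last hearing. Fit a multilevel response-time model containing `congruency * group` to the same trials, with and without `match`.

In first blocks of three-colour keypress Stroop tasks, matching responses are faster, and this adjustment removes the block difference in conflict cost. Adjusting for the preceding trial's congruency removes only about half. Laboratories get differing results, so check yours.

Your first group will match on two-thirds of agreeing trials but one-sixth of conflicting ones. The second will match on one-third of each. If children also benefit from matches, that imbalance will mimic keeping their guard up.

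An interaction estimated tightly around zero means recent sound history can account for the difference. If some survives, test additional sounds that agree equally often in both groups.

"Can we count on this working with children and animal noises?"

No, the size of the benefit in your task is unsettled. Comparing the models will show how much it matters, so run both before you write about concentration.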